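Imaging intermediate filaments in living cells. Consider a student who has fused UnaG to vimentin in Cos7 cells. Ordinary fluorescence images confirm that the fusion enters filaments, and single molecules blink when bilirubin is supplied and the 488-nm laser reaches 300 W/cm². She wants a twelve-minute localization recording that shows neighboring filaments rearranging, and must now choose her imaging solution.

The usual choice is aerated medium, but it makes flashes dim and leaves cells vulnerable to light-induced freezing. Although UnaG darkens by photo-oxidation, it still blinks when oxygen is scavenged, staying on about five times longer and delivering more photons. She should therefore supplement phenol-red-free, high-glucose DMEM (75 mM HEPES, pH 8, 2% w/v glucose) with freshly added glucose oxidase (560 µg/mL), catalase (400 µg/mL) and bilirubin (0.3–1 µM). Cells so protected can outlive her exposure by over three hours. Because the evidence rests on one cell line, she should verify continued intracellular motion.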